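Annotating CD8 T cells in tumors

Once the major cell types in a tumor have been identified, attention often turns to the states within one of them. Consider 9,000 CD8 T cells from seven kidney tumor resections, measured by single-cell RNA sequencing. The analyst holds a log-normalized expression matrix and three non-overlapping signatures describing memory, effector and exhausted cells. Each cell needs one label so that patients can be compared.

The customary approach takes the highest `score_genes` result, but these scores lack a common zero. Highly expressed markers receive controls from a bin spanning very different abundances. The mismatch biases each signature differently, and can hand related states the same label although their signatures have nothing in common.

Make Adjusted Neighborhood Scoring the standard choice for this task. Calculate gene means across the CD8 cells of all patients, and sort them. With a control size of c = 100, eliminate signature genes among the c/2 most expressed. Set the current signature's genes aside, and take rolling averages over c consecutive remaining genes. The window closest to a marker's mean supplies its controls. Then, for each cell,

score = mean over markers of (marker expression − mean expression of its controls).

The greatest score determines the label. Across the pooled cells, each signature should have a mean close to zero.

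Expect some misclassification even so, possibly more with borrowed signatures, and inspect the scores in independently identified groups. Because the values depend on the population's composition, an exhausted label alone does not establish that exhausted cells are present.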